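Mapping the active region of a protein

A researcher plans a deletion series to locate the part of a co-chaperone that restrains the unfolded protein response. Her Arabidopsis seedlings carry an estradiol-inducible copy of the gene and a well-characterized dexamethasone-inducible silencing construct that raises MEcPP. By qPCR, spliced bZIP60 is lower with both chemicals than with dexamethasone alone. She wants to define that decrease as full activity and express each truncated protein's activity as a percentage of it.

Establish the full-length protein's effect against the parental silencing line before building any deletions. Estradiol can suppress this marker in MEcPP-accumulating plants that lack the estradiol-inducible construct. If that accounts for the decrease, even inactive fragments will appear fully functional. Checks of silencing, metabolite level and protein induction would all pass.

Grow parent and transgenic seedlings side by side, treat all with dexamethasone, and divide each genotype between estradiol and vehicle. These four groups take priority over unstressed controls, although they cannot measure induction over baseline. Begin estradiol after germination, with the mildest treatment that reliably yields protein.

Express each replicate as Ct(reference) − Ct(spliced bZIP60). Find the mean estradiol-minus-vehicle difference for each genotype, then subtract the parental difference from the transgenic one. This log2 quantity, the interaction in a two-way ANOVA, is the proper benchmark for full activity. If its confidence interval includes zero, there is no demonstrated activity to map yet.

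Suppression by estradiol is sparsely documented and its dose dependence is unknown, so repeat the parental pair with every batch of truncations.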